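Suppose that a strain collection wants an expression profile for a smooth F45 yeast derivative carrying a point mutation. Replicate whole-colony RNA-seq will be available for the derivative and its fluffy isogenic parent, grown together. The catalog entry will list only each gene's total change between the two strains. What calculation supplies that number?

Let P be a gene's normalized expression in the parent. The mutation multiplies it by some factor F, combining every route of action, including colony shape. The derivative therefore gives V = P × F, so log2 F = log2(V/P).

Splitting off the part of F due to visible smoothness would require a smooth control. In F45 that should be cis3Δ, since flo11Δ changes expression far beyond what smoothness produces. The catalog asks for F whole, which the two strains already determine. Estimate log2(V/P) from the replicates and report it.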